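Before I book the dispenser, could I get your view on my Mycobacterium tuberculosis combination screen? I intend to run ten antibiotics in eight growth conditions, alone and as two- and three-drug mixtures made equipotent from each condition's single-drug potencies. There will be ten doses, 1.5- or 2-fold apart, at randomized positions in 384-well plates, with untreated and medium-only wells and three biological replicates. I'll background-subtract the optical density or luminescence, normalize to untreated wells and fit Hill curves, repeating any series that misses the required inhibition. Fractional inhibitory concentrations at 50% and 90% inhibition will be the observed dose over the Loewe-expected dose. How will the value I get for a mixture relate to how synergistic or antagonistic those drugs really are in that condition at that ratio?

If a mixture's score turned out wrong despite clean untreated and medium-only wells, I would look first at the single-drug curves, because they set the Loewe expectation and those controls say nothing about potency. A degraded stock or a shifted inoculum could make an additive mixture look interactive. To fake a twofold interaction, however, the expected dose must be wrong by twofold. That is plausible against old calibration values, but unlikely when singles and mixtures run together from the same stocks. Drift then mostly moves the ratio away from equipotency, and you can still calculate the expectation for the ratio dispensed.

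Next I would suspect the repeat rule, since a strongly antagonistic mixture could miss the required inhibition and be replaced by a luckier run. Your ten doses span about 38-fold or 512-fold, giving roughly sixfold or twentyfold headroom if centred. That accommodates most antagonism, so this should affect only extreme mixtures or curves that plateau below 90%. Extend the range when repeating, and report persistent misses as bounds or as undefined at that level.

Neither problem is likely to distort the screen generally, and randomized positions keep edge effects from consistently favouring any mixture.

Your value should therefore be a fair estimate of the real interaction, relative to Loewe additivity, for that condition, ratio, readout and inhibition level. Below one means synergy and above one means antagonism, so 0.5 means that half the expected dose was needed. As a rough guide, I would read 0.8 to 1.25 as indistinguishable from additive. The 50% and 90% values can legitimately differ, and a three-drug value describes the net interaction, including its constituent pairs. I would book the dispenser.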